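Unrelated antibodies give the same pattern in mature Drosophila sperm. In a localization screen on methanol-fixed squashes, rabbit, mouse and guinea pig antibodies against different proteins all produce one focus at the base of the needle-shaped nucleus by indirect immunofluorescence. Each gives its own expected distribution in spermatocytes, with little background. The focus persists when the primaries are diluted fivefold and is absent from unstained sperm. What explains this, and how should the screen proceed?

The focus is most likely your secondary antibodies. Goat and donkey IgG conjugates often bind at or beside the mature fly sperm centriole without any primary, across target species and dyes, for unknown reasons. The focus's absence from unstained sperm argues against autofluorescence, while its indifference to primary identity and dilution points to the detection reagents. The neck might also bind your primaries, since they are IgG too. Real shared localization is least likely, although individual candidates could be genuine.

I'd pause scoring that site and work through the following, running the first two steps together at identical exposures.

1. Stain sperm with each secondary alone. A focus shows that the primaries aren't needed to produce it. Clean spermatocytes can't substitute for this control, because the sperm neck has a different composition.

2. Replace the primaries with nonimmune IgG from each species at matched concentrations. If this gives a focus and the secondary alone doesn't, the structure binds that IgG too.

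3. If the secondaries are responsible, switch to alpaca VHH nanobodies or chicken IgY. These seem less prone to binding here, but repeat both controls with each. Swapping among ordinary secondaries or dyes is unreliable. Directly labeled primaries are a fallback, but remain IgG, so use an irrelevant IgG carrying the same dye as the control.

4. If background persists, try an hour's block in 5 to 10% serum from the secondary host, secondaries at 1:1000 or 1:2000, and longer washes with 0.1% Triton and 300 mM NaCl. Image-iT FX may reduce binding by charged dyes. Also compare 4% formaldehyde fixation, since methanol may expose sticky surfaces. These may not clear the neck, so repeat the controls and check that the spermatocyte patterns survive each change.

5. If both controls are blank, test the primaries on mutant or germline RNAi sperm, provided those males still make them. A genuine signal should weaken or vanish with its target.

Meanwhile, carry on scoring spermatocytes, and record the neck as unresolved, since the artifact could hide a real signal. If the background won't clear, image native fluorescence from tagged candidates. Accept a neck hit only with that evidence or a genetic control, because the artifact also partly overlaps centriole markers.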